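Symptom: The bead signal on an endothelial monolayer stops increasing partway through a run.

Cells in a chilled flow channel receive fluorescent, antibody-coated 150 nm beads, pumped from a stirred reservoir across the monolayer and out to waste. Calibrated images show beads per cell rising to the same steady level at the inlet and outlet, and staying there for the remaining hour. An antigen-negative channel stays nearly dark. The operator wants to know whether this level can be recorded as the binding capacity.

Likely cause: The accessible binding sites have filled, which is the normal end of the run.

What to rule out: A falsely low plateau can occur when cells sit in one closed batch of nanobeads. The few beads that bind well may be consumed first, leaving plenty of free but ineffective ones. In that setting, the remedy is to replace the suspension until loading no longer increases.

Here the liquid passes over the cells once and goes to waste. Unused beads kept arriving for an hour after the signal levelled off, and even the cells at the inlet took no more. An exhausted suspension cannot explain this plateau.

Action: Subtract the antigen-negative signal and fit b(t) = A(1 − exp(−kt)), where b is beads per cell, t is time and k is the observed rate constant. Record A as the capacity under these conditions, together with the bead lot, concentration, temperature and flow rate. Estimate uncertainty from independent channels. No additional loading cycles are required.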